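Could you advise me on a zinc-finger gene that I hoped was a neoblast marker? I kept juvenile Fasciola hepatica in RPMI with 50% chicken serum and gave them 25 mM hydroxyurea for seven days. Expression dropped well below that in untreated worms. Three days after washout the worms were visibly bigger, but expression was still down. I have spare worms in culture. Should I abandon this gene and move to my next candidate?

Keep the gene, because staying low is what a neoblast transcript is predicted to do here. After this regimen, growth can resume while EdU-positive nuclei remain scarce, so bigger worms do not demonstrate renewed proliferation. The evidence is limited, so check in your own cultures. Repeat the treatment, and at both time points measure nanos, argonaute and a final 24-hour EdU pulse against age-matched controls. Advance your gene if it stays down with them. Require a rebound only after finding a dose and washout at which EdU labelling actually returns.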